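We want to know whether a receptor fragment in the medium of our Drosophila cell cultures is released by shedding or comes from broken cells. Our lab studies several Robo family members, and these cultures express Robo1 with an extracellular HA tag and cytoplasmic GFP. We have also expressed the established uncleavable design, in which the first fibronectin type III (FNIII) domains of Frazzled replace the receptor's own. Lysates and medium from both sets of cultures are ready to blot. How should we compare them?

Use the Frazzled chimera as your uncleavable control, and compare it directly with wild type at similar expression.

The calculation follows from how the bands form. Each cut converts one full-length receptor into a released ectodomain and a cell-associated GFP fragment. If F is the fragment's GFP signal and L is the full-length signal, F + L represents the receptor present, so the cleaved fraction is F/(F + L). Blocking the cut should lower both that fraction and the HA fragment in the medium. Cell breakage would instead release receptor from either construct, including full-length protein carrying both tags.

This reasoning assumes that the swap blocks the cut. That assumption can fail when a design moves to a paralog. In cultured cells, Robo3 with the same swap is still cleaved and loses detectable binding to RPTP69d, which raises its surface level. Robo3 therefore needs its own cleavage mapping and binding checks.

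Your cultures express Robo1, the receptor for which the design works. Run the blots, and read a drop in both cleavage products as evidence of shedding.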